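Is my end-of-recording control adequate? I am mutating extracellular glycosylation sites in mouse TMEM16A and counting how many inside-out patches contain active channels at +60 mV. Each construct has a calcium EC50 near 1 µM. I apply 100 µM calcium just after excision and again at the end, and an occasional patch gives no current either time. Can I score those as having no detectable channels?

Occasional blank patches arise because expression varies and each pipette samples little membrane. High calcium can also miss working channels when mutations damage their calcium site. That situation calls for the least affected activator, millimolar cadmium, which needs no added cysteine and works despite being about 1,000-fold weaker on wildtype.

Your constructs, however, all have EC50 values near 1 µM, so their calcium sensitivity is normal and 100 µM is ample. Keep your control. After the usual check for a sealed vesicle, score those patches as having no detectable channels.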